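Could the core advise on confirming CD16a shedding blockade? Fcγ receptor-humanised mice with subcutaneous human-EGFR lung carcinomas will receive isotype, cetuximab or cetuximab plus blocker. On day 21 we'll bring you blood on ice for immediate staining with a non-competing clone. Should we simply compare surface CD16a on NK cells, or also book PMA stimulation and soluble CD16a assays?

Shedding during transport is the usual concern, but immediate cold staining covers it. Your design does use a surface level to stand for a rate, which goes wrong when other traffic changes enough to conceal the effect. That probably explains why tumour NK cells and macrophages can show less CD16a under an effective combination.

Your NK cells, however, come from blood. With this model and partner antibody, their staining does follow blockade: cetuximab lowers it and the blocker prevents the loss.

Book the simple comparison, with 7–10 mice per group. We'll lyse red cells, gate live CD45⁺CD3⁻NK1.1⁺ singlets and report each mouse's CD16a-positive percentage. Compare cetuximab with isotype to establish the loss, then the combination with cetuximab to establish rescue.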